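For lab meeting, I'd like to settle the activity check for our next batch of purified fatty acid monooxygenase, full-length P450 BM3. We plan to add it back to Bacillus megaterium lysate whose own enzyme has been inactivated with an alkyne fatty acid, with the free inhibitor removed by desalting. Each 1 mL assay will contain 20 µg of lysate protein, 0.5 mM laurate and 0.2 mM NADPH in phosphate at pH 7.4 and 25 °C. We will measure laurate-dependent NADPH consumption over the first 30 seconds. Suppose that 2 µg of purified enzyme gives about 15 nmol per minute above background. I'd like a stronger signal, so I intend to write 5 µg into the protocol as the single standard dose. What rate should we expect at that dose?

Simple proportion gives 15 × 5/2 = 37.5 nmol per minute, provided that substrates last and activity per microgram stays constant.

Over 30 seconds, that rate consumes 37.5 × 0.5, or about 19 nmol, of the 200 nmol of NADPH, leaving it saturating. Consumption is also small beside 500 nmol of laurate and roughly 250 nmol of dissolved oxygen. Desalting has removed the free inhibitor, and full-length BM3 carries its own reductase, so no lysate partner can become limiting.

Activity per microgram could still change, because BM3 works as a dimer and can dissociate when dilute. At 119 kDa, the doses are 2/119 and 5/119 µM, or about 17 and 42 nM. Free monomer M follows M + 2M²/Kd = total. An assumed Kd of 1 nM gives about 2.7 and 4.3 nM monomer, so the dimeric fractions are 14.3/17 = 84% and 37.7/42 = 90%. The prediction becomes 37.5 × 90/84, or about 40. Assuming 10 nM instead gives 10/17 = 59% and 30/42 = 71%, and 37.5 × 71/59, or about 45. Either would suit the assay.

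The inactivated native enzyme could also exchange subunits with the added enzyme. Assuming it makes up 0.1% of lysate protein, there is only 20 × 0.001 = 0.02 µg, and even ten times more would be small beside either dose.

The 5 µg dose is therefore a sound choice, with an expected rate of about 40 nmol per minute above background. Near proportionality is likely, although dimerization could push the rate modestly higher. Running 2 and 5 µg side by side once, with identical dilution and preincubation times, would fix the acceptance value before it enters the protocol.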